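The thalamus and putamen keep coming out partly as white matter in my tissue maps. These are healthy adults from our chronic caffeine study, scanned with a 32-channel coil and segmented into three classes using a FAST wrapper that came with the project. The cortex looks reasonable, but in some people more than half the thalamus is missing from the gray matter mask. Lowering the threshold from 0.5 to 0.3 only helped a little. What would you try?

I'd segment those structures with FSL's FIRST and keep FAST for the cortex. The likeliest cause is a limitation of three-class segmentation: the thalamus and putamen are brighter than cortex on T1, and FAST, which works mainly from intensity, calls their brighter parts white matter. Many of those voxels get a gray matter value near zero, so lowering the threshold can't recover them.

Try run_first_all -i T1 -o subj on a few of your worst cases, using the whole-head images, and check the registration and outlines. The thalamus labels are 10 and 49, and the putamen labels are 12 and 51. For a corrected mask, return to your 0.5 threshold, add FIRST's gray matter structures (leaving out the brainstem), and remove the same voxels from the white matter mask. For regional volumes, use FIRST's labels directly.

Residual bias field could be making things worse, since a 32-channel coil produces a strong gradient between the edge and center of the head. To check, compare deep and peripheral white matter in the bias-corrected image from a good and a bad case. FAST writes that image with -B. If the center is noticeably brighter in the bad case, run N4BiasFieldCorrection from ANTs and segment again. If white matter is uniform, further correction won't help much. Also check whether everyone had the same scanner intensity correction, such as Prescan Normalize.

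It's worth reading the wrapper's actual FAST call too. The -N flag turns bias correction off, so remove it unless the images were corrected beforehand. If it has -a without -A, it's using the standard MNI priors, which can tilt FAST toward too much white matter even when used only for initialization. That may not explain errors in the deep nuclei, so rerun a few cases without -a or -P and compare both the nuclei and the cortex.

If you need voxelwise gray matter maps, try SPM or CAT12, whose spatial priors usually help, although the lateral thalamus remains difficult. If FIRST's outlines are poor, FreeSurfer's SynthSeg is a good fallback. Whichever you choose, apply it to everyone, since fixing only the worst scans could bias your caffeine comparison.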